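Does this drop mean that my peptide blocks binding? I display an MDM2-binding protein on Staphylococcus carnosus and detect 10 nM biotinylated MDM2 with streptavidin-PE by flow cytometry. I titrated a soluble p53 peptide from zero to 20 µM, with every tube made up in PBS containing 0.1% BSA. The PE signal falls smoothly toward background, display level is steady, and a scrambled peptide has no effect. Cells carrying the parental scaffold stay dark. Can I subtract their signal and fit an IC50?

Yes, the ordinary analysis fits your experiment. The baseline in this kind of assay becomes doubtful when albumin is raised to hundreds of micromolar. That can increase the signal of target binders without moving the negatives, and it calls for an unrelated binder of the same target across the series. Your 0.1% BSA is only about 15 µM, and it is identical in all tubes, so it gives you no albumin-dependent slope to correct.

Subtract the parental background from each median PE value, divide by display level, and express the result as a fraction of the no-peptide sample. Plot this against the logarithm of peptide concentration and fit a four-parameter logistic curve. Make sure that the data define both plateaus, and repeat with independent cultures to estimate uncertainty.

With steady display and an inactive scrambled peptide, the decline supports specific inhibition of MDM2 binding. Report the IC50 together with the 10 nM MDM2 concentration, because the midpoint depends on assay conditions and is not itself a dissociation constant.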